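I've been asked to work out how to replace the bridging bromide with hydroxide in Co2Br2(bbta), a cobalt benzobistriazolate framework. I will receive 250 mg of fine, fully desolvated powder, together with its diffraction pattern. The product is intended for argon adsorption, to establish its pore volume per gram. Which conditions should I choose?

Trapped synthesis solvent might block exchange, but this powder will have none. My real decision is how hard to push, since severe conditions often consume a product as well as forming it. Folded DNA particles are like that: a little sulfur modification protects them, while a lot makes them misfold, possibly by loosening base pairs.

For me, the tempting extreme is strong KOH. It can convert part of the chloride analogue into Co(OH)2, probably by breaking cobalt away from the linker. Reports are inconsistent, and extending them to bromide is my guess, but such contamination would make my pore volume too small.

I'll borrow the chloride's weak-base procedure, with three day-long, room-temperature soaks in fresh 1 M aqueous ammonia at 1 mL per mg. Ammonia can leach metals, so 20 mg goes first. I'll wash it well, then check residual bromine, CHN composition and the powder pattern for Co(OH)2 before committing the remainder.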